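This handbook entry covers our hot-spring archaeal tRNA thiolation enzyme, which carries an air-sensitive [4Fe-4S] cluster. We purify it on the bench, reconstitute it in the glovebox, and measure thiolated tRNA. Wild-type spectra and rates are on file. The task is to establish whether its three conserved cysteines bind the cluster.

1. Make all single, double and triple alanine variants, because singles are unreliable negative controls.
2. Scan immediately after purification, matching air exposure. Divide each variant's A410/A280 by wild type's, because defects show best now.
3. Reconstitute identically, desalt, rescan and assay equal amounts. Singles may regain almost full absorbance and show about two-thirds activity, hiding their defect.
4. Judge ligands by progressive loss toward the triple, checking folding to exclude structural damage.
5. Let your paired scans decide whether this tolerance applies, because few proteins are known to show it.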